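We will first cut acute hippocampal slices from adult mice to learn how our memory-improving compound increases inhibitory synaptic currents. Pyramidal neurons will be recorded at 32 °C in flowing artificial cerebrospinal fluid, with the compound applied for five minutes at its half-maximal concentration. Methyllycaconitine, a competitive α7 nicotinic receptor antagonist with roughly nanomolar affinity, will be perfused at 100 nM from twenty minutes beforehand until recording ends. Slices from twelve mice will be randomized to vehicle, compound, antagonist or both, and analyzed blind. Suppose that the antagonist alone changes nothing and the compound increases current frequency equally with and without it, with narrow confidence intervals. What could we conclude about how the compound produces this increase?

The frequency of inhibitory currents in a pyramidal neuron mainly reflects GABA release onto it, and here the compound raises it equally with or without methyllycaconitine. That argues against α7 involvement only if those receptors were really blocked while the compound was present. Could the compound have outcompeted the antagonist? At 100 nM against an affinity near 1 nM, an agonist would need about a hundred times its usual concentration to produce the same effect. On a simple concentration-response curve, a half-maximal response would fall to about one percent of maximum. Even with tenfold less antagonist inside the tissue, it would fall to about eight percent, which could hardly pass for no change.

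Did the antagonist have time to arrive? A small molecule diffuses through a couple of hundred micrometres of tissue in minutes. Binding slows that, but twenty minutes at such an excess should suffice, and continued perfusion prevents washout. Its lack of effect alone doesn't trouble me, since resting α7 activity in a slice can be low.

What if the compound acts allosterically? A potentiator would still need acetylcholine or choline to bind at the site the antagonist occupies, so its effect should shrink too. Methyllycaconitine also favours the closed channel, making fully preserved activation from another site unlikely.

Could a partial reduction be hiding in the data? A half-maximal concentration keeps the response below its ceiling, and narrow confidence intervals leave room for only a small difference. The vehicle group accounts for drift, while randomization and blinding protect the comparison.

I would conclude, with good confidence, that the compound increases inhibitory current frequency through a mechanism that does not require α7 nicotinic receptor activation, at this concentration in these slices. The increase is consistent with greater interneuron firing or GABA release, although the experiment does not identify the responsible target or explain the memory benefit. The design supports that reading and can go ahead as planned.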